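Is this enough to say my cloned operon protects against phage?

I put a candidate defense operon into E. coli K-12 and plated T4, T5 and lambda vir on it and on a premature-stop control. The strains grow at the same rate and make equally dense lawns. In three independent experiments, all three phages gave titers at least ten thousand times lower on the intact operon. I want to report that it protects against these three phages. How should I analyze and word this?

Yes, it is enough, and ordinary efficiency of plating is the right analysis.

Plating can mislead when counts fall slightly or not at all. A defense may reduce the progeny from each infection while still letting plaques form, so a weak or negative call needs a measurement of phage multiplication in liquid. That measurement also matters when ranking homologs. However, every phage you tested drops by at least four orders of magnitude, and you are asking only whether one operon protects. You have no apparent negative in which protection could be hiding.

Go ahead as follows.

1. For each lawn, choose a dilution with countable, separate plaques. Calculate titer = plaques / (volume plated in mL × dilution), writing the dilution as a fraction. Do not score a cleared spot as a plaque, because concentrated phage can kill cells without multiplying.
2. Within each experiment, divide the titer on the intact operon by the titer of the same stock on the premature-stop control. This is the efficiency of plating.
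3. Take the negative log10 of each ratio. For each phage, report the mean and standard deviation, and show the three individual values.
4. If a defended lawn had no plaques, calculate the titer that one plaque would have represented at the most concentrated readable dilution. Report the efficiency as below the resulting detection limit.
5. Include the growth comparison, since it shows that slow host growth does not explain the drop.

You can then write, "The operon protects against T4, T5 and lambda vir, reducing plating efficiency at least ten-thousandfold." Keep the claim to this host and these expression conditions. The counts do not identify a mechanism, so they would not justify calling it abortive infection, but your claim of protection needs no further assay.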